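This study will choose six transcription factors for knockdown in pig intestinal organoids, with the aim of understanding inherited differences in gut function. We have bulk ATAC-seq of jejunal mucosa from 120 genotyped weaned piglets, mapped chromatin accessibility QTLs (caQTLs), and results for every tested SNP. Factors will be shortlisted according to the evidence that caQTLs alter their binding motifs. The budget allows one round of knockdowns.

Mucosa contains many cell types, so a pooled ranking would favor ubiquitous factors and could omit a goblet cell regulator diluted by unrelated caQTLs.

We will therefore define each cell type's open regions using independent single-cell ATAC data from weaned piglet jejunum. Both caQTLs and non-associated control SNPs will be restricted to each set, so ordinary motif content cannot masquerade as enrichment. Fisher's exact tests will compare how often each group alters each motif, with correction across all combinations. We will shortlist from these and the pooled hits, favoring factors expressed where the affected regions are open.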